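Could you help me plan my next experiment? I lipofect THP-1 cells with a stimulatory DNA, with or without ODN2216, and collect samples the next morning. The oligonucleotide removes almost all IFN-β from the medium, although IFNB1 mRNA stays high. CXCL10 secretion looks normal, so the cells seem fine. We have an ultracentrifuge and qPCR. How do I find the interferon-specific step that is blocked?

Measure translation first. CXCL10 can escape a global shutdown that silences interferon, so its secretion does not show that your cells are fine.

Compare untreated cells, stimulus plus ODN2216, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines. Measure viability, and try several batches.

Make polysome profiling your main experiment. About eight hours after transfection, add 100 µg/ml cycloheximide, separate cytosolic lysate on a 10–50% sucrose gradient, and record absorbance at 254 nm. Loss of polysomes indicates global shutdown.

Collect four fractions and add equal foreign RNA to each before extraction and RT-qPCR. For each transcript, calculate 2^(Ct_spike − Ct_target) per fraction and divide by the sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier indicates selective escape.

Also check lysates for retained interferon, with brefeldin A as a positive control, and complex the two DNAs separately to test delivery. Unchanged eIF2α or S6 phosphorylation cannot exclude shutdown. If translation proves normal, turn to secretion, protein stability and assay interference.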